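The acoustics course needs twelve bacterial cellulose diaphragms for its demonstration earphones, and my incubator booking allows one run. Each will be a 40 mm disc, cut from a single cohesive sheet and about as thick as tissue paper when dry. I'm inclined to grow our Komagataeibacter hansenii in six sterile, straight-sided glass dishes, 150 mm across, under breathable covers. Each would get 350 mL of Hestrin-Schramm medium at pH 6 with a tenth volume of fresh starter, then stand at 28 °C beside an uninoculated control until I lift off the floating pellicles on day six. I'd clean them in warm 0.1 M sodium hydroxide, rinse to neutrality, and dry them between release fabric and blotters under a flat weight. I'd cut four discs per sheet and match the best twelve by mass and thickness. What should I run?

Thickness is what I can least easily fix afterwards. A 150 mm dish has about 177 cm² of surface, so 350 mL stands roughly 2 cm deep. If six static days yield 0.5 to 2 g of dry cellulose per litre, which is a guess for our strain, each sheet will weigh about 0.2 to 0.7 g. That is 10 to 40 g/m², or roughly 10 to 35 µm once pressed dry. Tissue paper falls in that range, so I have no reason to move the volume or the harvest day.

The cultures are unlikely to run short of anything. Each dish holds about 7 g of glucose, and growth happens at the surface, where the breathable cover supplies oxygen. Gluconic acid will lower the pH, but my modest yield estimate allows for that. Even half a millimetre of evaporation a day would remove only 3 mm of the depth. Cellulose-negative mutants could prevent a cohesive sheet, though they are mainly favoured by shaking and repeated passage, and I am using fresh starter in still dishes.

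Four 40 mm discs fit within a circle just under 100 mm across, which lets me avoid the rim and any thin patches. Drying under a weight should shrink the sheets almost entirely in thickness, and the release fabric will keep them off the blotters. Warm 0.1 M sodium hydroxide can readily penetrate a few millimetres of wet pellicle and is far too dilute to mercerise it. The discs should weigh about 13 to 50 mg each, enough to match on an analytical balance. With 24 possible, I could lose two dishes and still have sixteen to choose from.

I'll run it as planned, leaving all six dishes undisturbed until day six, then cleaning, pressing and cutting the sheets and keeping the best-matched twelve.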